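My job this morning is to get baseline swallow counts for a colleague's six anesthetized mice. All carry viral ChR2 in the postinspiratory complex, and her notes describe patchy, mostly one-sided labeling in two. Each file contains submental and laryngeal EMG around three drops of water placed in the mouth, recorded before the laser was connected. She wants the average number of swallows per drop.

Those two patchy mice make me pause. Illuminating a sparse, uneven population may produce a false swallow, in which both channels fire, the larynx peaks first, and the activity lasts only as long as the pulse. That would need its own category.

But it takes light to drive that response, and the laser wasn't connected. Water triggers the normal reflex however the opsin is distributed. I'll count the paired swallow bursts as usual, divide by three for each mouse, and keep all six together.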